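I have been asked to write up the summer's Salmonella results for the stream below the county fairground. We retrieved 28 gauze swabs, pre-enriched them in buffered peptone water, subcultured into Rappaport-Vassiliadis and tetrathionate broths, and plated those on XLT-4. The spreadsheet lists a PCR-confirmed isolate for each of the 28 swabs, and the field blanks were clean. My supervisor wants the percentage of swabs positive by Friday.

Results like these come from a series of cultures, in which cells revive in peptone water, multiply in a selective broth, and finally form colonies on agar. Salmonella from streams sometimes gets through the first stage and then fails in both broths, perhaps because life in water has stressed it. That matters whenever a swab is about to be called negative on the broths alone. For such a swab, I would want the pre-enrichment streaked straight onto XLT-4 before deciding.

Do I have any swabs like that? All 28 gave a confirmed isolate, so I have none. One successful route is enough to make a sample positive, and another plate could not change any of these calls. The clean blanks give me no reason to suspect contamination.

I will do the ordinary calculation, dividing positive swabs by swabs tested, and report 28 of 28, or 100%. I will state the culture method and sampling dates alongside it, and note that the figure describes how often we detected Salmonella without measuring its concentration.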